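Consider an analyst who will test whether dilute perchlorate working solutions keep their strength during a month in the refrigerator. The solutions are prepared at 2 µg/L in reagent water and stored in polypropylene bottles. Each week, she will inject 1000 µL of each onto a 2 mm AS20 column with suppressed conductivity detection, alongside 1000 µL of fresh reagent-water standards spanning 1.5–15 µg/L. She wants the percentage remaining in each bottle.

Direct calibration against clean standards is customary, and its weakness is that a sample's matrix can lower the response. Large injections of untreated drinking water can read 30–50% low near 1 µg/L. The amount differs between laboratories, so such samples call for a spike recovery check. Here, however, samples and standards are both in reagent water and injected at the same volume, leaving no matrix difference. The analyst should simply read each concentration from the fresh calibration line, divide by the starting concentration and multiply by 100.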